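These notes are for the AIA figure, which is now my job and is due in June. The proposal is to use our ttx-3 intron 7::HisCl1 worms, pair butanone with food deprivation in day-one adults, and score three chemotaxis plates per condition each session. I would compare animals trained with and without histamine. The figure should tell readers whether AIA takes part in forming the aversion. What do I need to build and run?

Each score will come from worms choosing a spot after training, with histamine having acted wherever the driver put the channel. So I am measuring what that particular line does. The ttx-3 intron 7 line learns despite histamine, and a figure built on it alone would wrongly suggest that AIA has no role. Perhaps it silences AIA too weakly, or perhaps other cells must go quiet too.

I need gcy-28d::HisCl1, which covers AIA and several other neurons. Histamine nearly wipes out its learning, and taking the channel out of AIA brings learning back. That pair should be the center of the figure.

First I'll inject the construct at 5 ng/µL with coexpressed GFP, integrate it and list the labeled cells. Into that line I'll inject equal concentrations of two plasmids making sense and antisense HisCl1 RNA from the long ins-1 promoter. Without this second strain, I couldn't assign any of the defect to AIA.

Double-stranded RNA can travel, so I'll also aim the same design at GFP and note which neurons lose their signal. The legend should say that knockdown in dim cells like ASI could escape notice.

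Each session, both strains will spend 90 minutes off food in 1 mM butanone plus 10 mM histamine, with parallel groups lacking odor, histamine or both. After washing, they go onto histamine-free assay plates. I'll score odor-side minus control-side worms over the total, and take the drop from the matching no-odor score as learning. Usable strains must learn normally without histamine and remain normally attracted after histamine alone.

If the knockdown animals learn under histamine while their parent line fails, I'll title the figure "AIA contributes to aversive butanone learning."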